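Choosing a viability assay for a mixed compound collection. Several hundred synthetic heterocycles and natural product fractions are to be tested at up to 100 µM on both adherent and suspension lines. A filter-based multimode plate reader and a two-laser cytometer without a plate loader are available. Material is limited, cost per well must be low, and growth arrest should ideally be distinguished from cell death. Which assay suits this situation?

I would screen with resazurin, then examine the hits by flow cytometry. Resazurin is very cheap, needs no washing and suits both adherent and suspension lines, while manual cytometry is only practical for a shortlist.

Use 384-well plates with 40 to 50 µL per well to conserve material, at a seeding density that keeps controls growing throughout. Test 10 and 100 µM in duplicate for 48 to 72 hours, with matched DMSO at 0.5% or less and a staurosporine control. Add resazurin to about 44 µM and read after two to four hours, near 560 nm excitation and 590 nm emission.

Read an extra plate at dosing. A final signal below that baseline suggests death, while one near it suggests arrest, although balanced growth and death look the same. Resolve this by testing hits with annexin V, a far-red dead-cell dye and counting beads.

Your collection will probably contain coloured, fluorescent and reducing compounds, so read plates before adding resazurin, look for precipitate, and retest hits with reagent in cell-free wells. Reducing compounds can mask toxicity, so also check unusually high signals. Fluorescent hits can mimic staining on the cytometer, so run unstained cells treated at each dose and, if they shift, use them to set that dose's gates.

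ATP luminescence is the better choice if interference is widespread or cells are scarce, though it costs more. Sulforhodamine B is a cheap check independent of metabolism, but is awkward with suspension cells.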